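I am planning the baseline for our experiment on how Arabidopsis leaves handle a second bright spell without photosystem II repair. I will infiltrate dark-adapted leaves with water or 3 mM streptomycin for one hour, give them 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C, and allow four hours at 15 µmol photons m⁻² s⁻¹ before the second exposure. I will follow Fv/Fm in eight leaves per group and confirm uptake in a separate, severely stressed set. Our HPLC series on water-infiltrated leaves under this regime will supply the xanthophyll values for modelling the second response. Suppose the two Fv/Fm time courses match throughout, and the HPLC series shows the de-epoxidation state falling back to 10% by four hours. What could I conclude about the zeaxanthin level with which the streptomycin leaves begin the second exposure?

Your pigment measurements come from water-infiltrated leaves, so applying them to the streptomycin group depends on what matching fluorescence can tell you. The water treatment controls for infiltration, and eight leaves per group should expose a sizable difference in Fv/Fm. The severely stressed set makes failed uptake unlikely. Matching curves could simply mean that 30 minutes of this light causes too little damage for blocked repair to show.

But would Fv/Fm change if one group kept its zeaxanthin? It need not change much. Sustained quenching associated with zeaxanthin can lower the ratio, but most rapidly reversible quenching also requires an acidic thylakoid lumen. Once that acidity relaxes in dim light or darkness, a leaf can recover a high Fv/Fm while retaining considerable zeaxanthin. Similar photosystem II efficiency therefore does not establish similar pigment composition.

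The fall to 10% depends on zeaxanthin epoxidase working throughout the four hours of recovery. That enzyme is nuclear encoded, so blocking chloroplast translation should not directly stop its synthesis. Equal photoinhibition also weakens the case for slower epoxidation as a consequence of extra damage. However, you are supplying a positively charged antibiotic at 3 mM, and it could affect the enzyme or its membrane environment independently of ribosomes. I cannot say that it does, but none of your measurements tests this, including the uptake check.

If epoxidation were slowed, the treated leaves would enter the second exposure already carrying zeaxanthin. They could develop quenching faster and gain some protection, while your model started them at the control value. You might then attribute the faster response to the absence of repair, or underestimate how much repair normally contributes.

You could conclude that the water leaves return to 10% de-epoxidation, but the starting zeaxanthin level in the streptomycin leaves would remain unknown. I would freeze leaves from both groups at the end of the four-hour recovery, run them together by HPLC, and give each group its own measured starting value. They may well agree, but that one sampling point is worth having.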